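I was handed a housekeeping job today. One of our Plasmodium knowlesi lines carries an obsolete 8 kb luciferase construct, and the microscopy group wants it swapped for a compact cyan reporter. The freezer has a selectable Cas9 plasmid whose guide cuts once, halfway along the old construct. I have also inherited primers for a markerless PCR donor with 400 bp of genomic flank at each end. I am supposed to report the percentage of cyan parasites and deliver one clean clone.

A percentage taken after selection describes only the survivors. Without canonical end joining, a cut parasite generally repairs from the donor or dies, so even infrequent repair can account for much of what grows back. Having my arms 4 kb from the cut therefore gives me no reason to build another guide yet.

The inherited primers are what I should change. Beside a cut, 400 and 800 bp arms perform about equally, but by 5 kb I should expect something like a seventh edited with the former and half with the latter. I'll order primers for at least 800 bp, attach the arms successively by nested PCR, and stay under 6 kb overall.

Those expectations have a narrow basis, so I need my own count. I'll wait the two or three weeks until recovery, because free donor can glow early on. With cyan fraction p, I need ln(0.05)/ln(1 − p) clones for 95% confidence of getting one. If p is near half, I'll take ten and check both junctions and the loss of luciferase sequence.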